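In freeze-thawed mouse brain mitochondria, 50 μM resveratrol lowers calculated complex III activity, measured as antimycin-sensitive cytochrome c reduction by decylubiquinol, whereas 5 μM does not. The loss appears to come from a higher antimycin-insensitive rate, with no fall in the total. Reporting only the difference, even with dose-matched blanks, would have you claim inhibition that you have not demonstrated.

The background might rise because the compound reduces cytochrome c, oxidizes the quinol or carries electrons around the enzyme. A side reaction that adds equally to both rates cancels out. One that runs faster when the enzyme is blocked would create a false loss. However, the enzyme could also be truly inhibited while a side reaction makes up the total, so this pattern leaves inhibition unresolved.

Whether other compounds or tissues behave this way is not established, but inspecting both rates costs little, so do it for any redox-active compound. Include enzyme-free controls with other electron acceptors too, since 25–50 μM resveratrol appears to drive NADH oxidation with ferricyanide without any enzyme.

Start with vehicle and your highest dose, each with and without antimycin. Measure the total rate, T, and the insensitive rate, B, and calculate the sensitive rate, S = T − B. Take each change from the same preparation's vehicle, with confidence intervals across preparations. Because ΔS = ΔT − ΔB, this shows how much of any loss comes from each rate.

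Subtract as usual when B is unchanged or both rates rise equally. A fall in T with B unchanged supports inhibition.

If B rises and S shrinks, repeat the assay without mitochondria, testing the compound with cytochrome c alone, quinol alone and both together. A positive result shows a side reaction but does not exclude inhibition. A negative result does not exclude a bypass that needs mitochondrial material. Report that the sensitive rate fell as the insensitive rate rose, and claim neither inhibition nor its absence without independent evidence. Oxygen consumption is a first readout to try, though an electron bypass could affect it too.

At every dose, plot the total and insensitive rates beside their difference in the same absolute units, and establish which one moved before attributing the effect to the enzyme.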